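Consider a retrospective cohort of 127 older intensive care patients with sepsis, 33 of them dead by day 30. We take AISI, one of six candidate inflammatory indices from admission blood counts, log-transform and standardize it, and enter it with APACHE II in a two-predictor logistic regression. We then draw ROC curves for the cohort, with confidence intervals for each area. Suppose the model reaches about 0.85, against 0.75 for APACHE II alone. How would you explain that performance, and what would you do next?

The two areas are not obtained on quite equal terms. APACHE II alone ranks patients by a fixed score, whereas the combined model has its weighting fitted to the outcomes on which it is judged. Optimism therefore favours the combination and does not cancel. However, two coefficients fitted to 33 deaths leave little room to learn noise. A rough expectation is inflation of 0.01 to 0.02, well short of the 0.10 gain.

If AISI was chosen as the best of six, selection adds further optimism. These indices reuse the same few blood counts and are strongly correlated, so they amount to fewer than six independent attempts. Perhaps another 0.01 to 0.02 would be lost, again leaving most of the gain.

The likeliest explanation is that AISI adds real prognostic information in this cohort. That is biologically reasonable, since APACHE II includes total white cell count but not the differential or platelets. Corrected performance is probably around 0.82 to 0.84, although sampling uncertainty is roughly 0.08 either way.

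The next step is to bootstrap the whole procedure, including any choice of index, to obtain a corrected area, a calibration slope and an interval for the paired improvement. A likelihood ratio test against APACHE II alone, allowing for selection, assesses the added term better than overlap between separate intervals. The model should then be fixed and tested in an independent cohort before clinical use.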